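The fluorescent protein HyPerRed is meant to reveal hydrogen peroxide by growing brighter. Use it to watch yeast making peroxide under steady blue light, however, and it can grow dimmer. The lamp bleaches the protein, so the strongest illumination yields both the most peroxide and the lowest trace.

Another yeast assay follows the recycling of internal membranes through a tag that is clipped off during digestion. The chemical DTT promotes recycling but probably also slows the clipping, so a powerful trigger can appear feeble. The chemistry differs, but in each case the treatment seems to tamper with its own witness.

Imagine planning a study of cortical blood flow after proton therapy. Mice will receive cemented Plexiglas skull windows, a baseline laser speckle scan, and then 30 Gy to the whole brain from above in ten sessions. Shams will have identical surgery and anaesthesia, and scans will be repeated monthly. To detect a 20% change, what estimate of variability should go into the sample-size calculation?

Once again the treatment hits something needed for the reading, and any resulting bias will survive however many animals are added. The beam is our lamp or DTT, and the window is our witness.

A comparable X-ray course can impair these windows, on preliminary evidence and by an unknown process. Protons warrant suspicion, since altered optics could be reported as altered flow, and shams would never share the alteration. Settling that would mean comparing the clarity of exposed and unexposed windows in living mice across the whole follow-up.

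Without that assurance, deliver the radiation before installing any windows, and exchange each mouse's baseline for a separate unirradiated group. Randomise animals of the same age, implant both groups perhaps one to two weeks after treatment, as recovery allows, and scan them on the same timetable. Calculate the sample size for two independent groups, using the variation between mice.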